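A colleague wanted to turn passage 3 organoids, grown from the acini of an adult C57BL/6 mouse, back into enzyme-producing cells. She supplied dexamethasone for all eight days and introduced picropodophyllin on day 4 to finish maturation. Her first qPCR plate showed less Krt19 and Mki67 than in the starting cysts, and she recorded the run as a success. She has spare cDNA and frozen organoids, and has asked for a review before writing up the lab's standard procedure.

The schedule should change before it becomes standard. Both compounds belong in the first four days only. They initiate the return to acinar identity, but later dexamethasone holds down Amylase and Cpa1, and later picropodophyllin (PPP) holds down at least Amylase. Her cultures contained both just when they should have contained neither. Her plate could not reveal this, since ductal and proliferation markers decline even when maturation is blunted.

She should measure the two enzyme transcripts in her spare cDNA, then repeat the run as follows.

1. Recover the earliest passage available, expanding with EGF, R-spondin1, CHIR-99021, CP-673451 and A83-01 instead of serum.
2. Make EGF-free Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. Complete this base with 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.
3. Include 10 µM dexamethasone and 0.2 µM PPP in the day 0 and day 2 feeds.
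4. Remove all medium on day 4 and give base without either compound. Do the same on day 6, and collect on day 8.
5. Carry parallel wells with base only and with both compounds throughout, taking samples on days 0, 4 and 8.
6. Check Fkbp5, Tsc22d3 and Sgk1 on day 4 to confirm that the steroid acted, but rank the schedules by Amylase and Cpa1.

Compaction into grape-like clusters and amylase release after ceruletide would support a claim of success. The written procedure should say that recovery is incomplete and that the best exposure length is unknown. Because the supporting evidence is narrow, she should repeat the comparison with organoids from other mice before quoting a size for the improvement.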